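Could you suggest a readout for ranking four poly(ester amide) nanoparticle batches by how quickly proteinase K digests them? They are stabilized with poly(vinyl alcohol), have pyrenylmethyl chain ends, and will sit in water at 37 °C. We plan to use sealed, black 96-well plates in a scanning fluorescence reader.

Evaporation is the usual worry with warm plates, but yours are sealed. I would think harder about asking a dye to report on a reaction. A polarity probe senses only its immediate surroundings, which needn't change steadily as a material breaks down. Your obvious readout, pyrene's I_III/I_I band ratio, could therefore put a fast batch behind a slow one.

In cuvettes, such particles start near 0.61, much like pyrene in water, perhaps because the label is already wet. Degradation raises the ratio to 0.67–0.69, but it can peak before digestion ends and then slip back. I suspect that your plates will show this too, though it needs checking.

Excite at 339 nm and divide the emission at 387 nm by that at 376 nm. Compare intact particles with some kept in 2 mM NaOH for 24 hours at 37 °C, to establish your reader's direction and range. If it resolves the rise, read every few minutes initially, then regularly, alongside enzyme-free wells. Subtract each starting value and rank the batches by time to the peak.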